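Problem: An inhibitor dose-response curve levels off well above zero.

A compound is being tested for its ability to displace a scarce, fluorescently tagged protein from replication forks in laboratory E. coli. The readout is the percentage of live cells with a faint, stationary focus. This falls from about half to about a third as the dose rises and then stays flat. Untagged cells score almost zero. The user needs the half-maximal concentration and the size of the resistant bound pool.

Likely cause: The plateau may be background. Fluorophore alone can produce stationary foci in roughly a third of cells, which untagged cells never reveal. Treating their score as zero binding can invent a resistant pool and distort potency. Experience varies among labs, so test this locally.

Remedy: Express the unfused fluorophore from the target's transcription and translation signals, compare brightness and growth, and image it at every dose. Score stable foci separately from transient ones in independent experiments. At each dose, calculate (f − b)/(1 − b), where f and b are the stable-focus fractions for the fusion and the control. This assumes that specific and background foci arise independently. Fit the corrected curve only if the untreated excess clearly exceeds replicate scatter, typically several points.

Confirm that the excess disappears in washed, non-growing stationary-phase cells. Image replisome subunits of known stoichiometry to set the detection limit and to check that forks survive treatment.

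Interpretation: A plateau matching the fluorophore control means that no resistant pool was detected at that limit. Binding below the limit remains possible.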